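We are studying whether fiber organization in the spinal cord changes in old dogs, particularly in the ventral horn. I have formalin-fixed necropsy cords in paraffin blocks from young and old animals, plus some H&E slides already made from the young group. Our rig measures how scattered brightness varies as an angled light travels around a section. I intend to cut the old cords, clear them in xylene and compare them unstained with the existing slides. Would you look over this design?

Recut both groups and scan every section while it is still in paraffin. The ventral horn is gray matter, whose orientations disappear into noise after xylene and return only partly with staining. Your design could therefore make preparation look like fiber loss with age. The white columns would remain measurable in both groups and give false reassurance. Waxed sections scatter strongly and yield orientations in both compartments, probably through greater refractive index contrast.

1. Mount 5 µm sections and dry them without melting the wax. Use no solvents or mountant, and clean the exposed glass.
2. Set exposure on waxed tissue, since your H&E setting may saturate. Hold it through a full rotation in 10–15° steps, with illumination at about 45°.
3. Divide each image by the matching blurred, normalized diffuser image.
4. For each pixel, pair peaks roughly 180° apart and take (φ₁ + φ₂)/2, modulo 180°.
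5. Review the horn maps before dewaxing anything.

The gray matter benefit has little validation, so start with adjacent sections from one young dog and check that coherent horn orientations repeat.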